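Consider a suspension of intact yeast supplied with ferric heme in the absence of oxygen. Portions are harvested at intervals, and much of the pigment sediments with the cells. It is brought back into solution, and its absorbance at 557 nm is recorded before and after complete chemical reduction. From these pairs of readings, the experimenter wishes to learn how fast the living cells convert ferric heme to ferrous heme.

Each first reading arises from three contributions: ferrous heme recovered from the incubation, F, plus any formed during processing, E, minus any reoxidized, X. The second reading reflects all recovered heme, T. Their ratio is thus (F + E − X) / T, whereas we want F / T.

No general value for E is known, so it must be minimized by design. It depends strongly on the pyridine concentration that the cells encounter. With the conventional 40% reagent, E keeps growing, presumably as injured cells release reductants. With 10–20%, the signal changes little, NaOH notwithstanding. Because the added heme sits on the surface, a short, dilute wash suffices, and further pyridine can follow cell removal. Minimizing X requires anaerobic handling, freshly deoxygenated solutions and no ferricyanide.

The procedure follows from these constraints. For each time point, incubate 5–10 OD600 units of washed yeast in 500 µL phosphate-buffered saline (PBS) containing 5 µM hemin, then collect and drain the pellet. **Extract for only 1–2 minutes with 600 µL of 10% pyridine in 0.2 M NaOH, and centrifuge at maximum speed without delay.** Combine 500 µL of the cell-free extract with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. The pyridine is now (50 + 150) / 1000, or 20%.

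Seal 900 µL in a cuvette inside the chamber and record four 500–600 nm spectra within 15 minutes. Upward drift implicates E, and downward drift implicates X. Agreement is necessary, although it cannot exclude an E that formed before scanning began. Lastly, obtain T by adding 10 µL of 0.5 M dithionite in 0.5 M NaOH and scanning again.

With blank and baseline subtracted, 100 × A557 before / A557 after estimates percent reduced. This can approach 20% at time zero, so take the slope against incubation time, which cancels a constant offset. That slope should scale with cell number, and hemin without cells should yield no ferrous peak.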